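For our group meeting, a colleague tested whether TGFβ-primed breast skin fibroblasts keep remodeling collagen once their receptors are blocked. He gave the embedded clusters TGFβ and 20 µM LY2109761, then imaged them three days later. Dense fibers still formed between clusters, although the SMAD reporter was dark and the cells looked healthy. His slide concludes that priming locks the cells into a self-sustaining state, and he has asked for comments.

The drug may have produced those fibers. LY2109761 can inhibit remodeling near 2 µM but trigger it through MEK–ERK at 20 µM, leaving SMAD silent and cells viable. Before claiming a self-sustaining state, he should measure remodeling across threefold steps from 0.25 to 20 µM, with and without TGFβ, keeping DMSO equal and at most 0.2%. Suppression at lower doses would undercut his conclusion, and fibers above vehicle levels with inhibitor alone would implicate the compound. Evidence for these doses is limited, so he must find the window in his own cells.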